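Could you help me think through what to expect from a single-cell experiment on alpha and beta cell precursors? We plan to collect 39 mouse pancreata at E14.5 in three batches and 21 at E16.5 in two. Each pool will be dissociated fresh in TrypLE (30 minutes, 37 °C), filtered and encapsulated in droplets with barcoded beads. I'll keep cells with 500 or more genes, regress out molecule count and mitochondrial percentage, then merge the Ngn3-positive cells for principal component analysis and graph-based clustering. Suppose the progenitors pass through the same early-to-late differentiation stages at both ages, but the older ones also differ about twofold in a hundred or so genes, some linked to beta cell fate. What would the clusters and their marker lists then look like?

Expect clusters ordered mainly by differentiation stage, with the better-populated stages probably splitting into neighbouring E14.5-rich and E16.5-rich groups. Stage markers should recur at both ages: Sox9 and Spp1 early, peak Neurog3 in the middle, and Fev, Chga and Isl1 late. Older clusters should carry those same markers plus some of the age-dependent genes, including those linked to beta cell fate.

Stage involves large, coordinated expression changes, so it should dominate the leading components. A twofold change in one gene is barely visible in a sparsely sampled cell, but a hundred changing together can form their own component. If those genes are reasonably well expressed, clustering will separate the ages. If they are weakly expressed, or the resolution is low, you will see an age gradient within shared clusters. Marker lists comparing each cluster with all other cells will favour stage genes, so compare ages within each stage, summing counts by batch, to recover the age signature.

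Run-to-run variation could also separate cells, but to mimic age it would have to shift both E16.5 batches the same way relative to all three E14.5 batches, despite an identical protocol. That is unlikely for a coherent twofold programme, and your replicates would expose a cluster peculiar to one run. Each age-enriched cluster should draw on all the batches of that age.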